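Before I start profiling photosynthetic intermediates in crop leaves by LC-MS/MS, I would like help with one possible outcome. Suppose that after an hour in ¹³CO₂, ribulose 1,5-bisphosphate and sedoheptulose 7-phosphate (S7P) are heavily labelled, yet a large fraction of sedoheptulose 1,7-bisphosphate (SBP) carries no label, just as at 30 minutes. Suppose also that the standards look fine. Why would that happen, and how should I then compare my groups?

This pattern occurs in cassava and maize leaves, and nobody yet knows why. There might be SBP held outside CO₂ fixation, or another compound with the same retention, mass and fragmentation. Your readings would not distinguish these possibilities.

They would show that the signal cannot all be a rapidly cycling intermediate, since label is passing through to S7P. Total SBP would overstate the active pool and exaggerate any restriction at SBPase. Good standards cannot detect that, and normalising cannot fix it.

First, repeat your profile comparisons with SBP left out, and depend on the findings that hold either way.

For any claim that needs SBP, measure its labelling in about three leaves from every group, because the unlabelled share may differ among them. Take the fully unlabelled fraction at plateau as m₀ and calculate f ≈ 1 − m₀ for both SBP and S7P. This is only a first estimate, which assumes that one pool turns over fully and the rest never labels. Then either omit SBP or publish (SBP × f_SBP)/(S7P × f_S7P) together with the uncorrected ratio.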